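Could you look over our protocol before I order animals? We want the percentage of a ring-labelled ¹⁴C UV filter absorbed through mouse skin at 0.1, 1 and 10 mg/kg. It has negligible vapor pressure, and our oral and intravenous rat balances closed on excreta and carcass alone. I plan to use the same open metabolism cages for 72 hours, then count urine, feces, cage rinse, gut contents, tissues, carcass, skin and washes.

The main change is to collect expired air, especially at 0.1 mg/kg. Low vapor pressure does not prevent metabolism to CO₂, and neither a ring label nor your rat balances exclude it in mice. At a low skin dose, you could miss roughly a quarter of what was absorbed. Evidence for that size is limited, so measure it for your compound. An oral mouse pilot could understate it.

1. Use individual sealed, flow-through glass chambers that separate excreta, and shield the dose site from grooming.
2. Connect two isopropanol traps followed by two 1 N NaOH traps, all iced.
3. Swap them at 4, 8, 12, 24, 48 and 72 hours. Count each one, and swap sooner if a backup trap shows breakthrough.
4. Add CO₂ and exhaled volatiles to urine, rinse, feces, gut contents, tissues and carcass. Keep washed site skin apart as potentially absorbable.
5. Aim for 90–110% recovery, and judge any shortfall against the absorbed amount.

Return to open cages only if a full 72-hour dermal pilot in mice, at matching doses, shows negligible exhalation.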